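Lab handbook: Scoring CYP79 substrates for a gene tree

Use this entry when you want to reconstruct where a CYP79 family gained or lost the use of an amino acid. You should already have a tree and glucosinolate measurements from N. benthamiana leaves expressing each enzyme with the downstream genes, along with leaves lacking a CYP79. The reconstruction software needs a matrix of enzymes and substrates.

1. For each amino acid, also run an active CYP79 that does not use it, at matched doses. Limited evidence indicates that active enzymes can eliminate host background, and this checks yours.
2. Record unsubtracted amounts beside both controls, because subtraction can erase minor activities and create false evolutionary losses.
3. Score significant excesses over the no-CYP79 leaves as present. Score matching signals as unknown, since they could come wholly from either host or enzyme.
4. Label the matrix with its downstream pathway, because another gene set could change the scores and the inferred ancestors.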